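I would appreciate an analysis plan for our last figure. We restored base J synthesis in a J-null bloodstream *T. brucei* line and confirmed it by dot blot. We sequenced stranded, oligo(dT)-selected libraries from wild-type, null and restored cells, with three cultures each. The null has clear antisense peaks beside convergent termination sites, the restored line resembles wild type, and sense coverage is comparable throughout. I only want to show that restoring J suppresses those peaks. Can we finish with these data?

Yes, these data suit that claim. An apparent rescue would be doubtful if it rested on rRNA-depleted libraries. Those are good for detecting the broad effect of H4v loss, but they contain ten to a hundred times as much background antisense, and even J-null cells look nearly normal in them. That is why an unfamiliar mutant needs both preparations.

You used oligo(dT) selection to follow a known, local J effect, and your null shows that the peaks are detectable. Their disappearance is therefore informative, and you can proceed with the ordinary comparison.

1. Obtain strand-specific counts in sliding 5 kb windows with a 1 kb step, and convert them to reads per million mapped reads.
2. Divide the null and restored values by wild type, and draw both tracks on one scale with the termination sites marked.
3. Summarize the same intervals in all three lines, showing each replicate, and test restored against null.

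In the legend, say that restoring J suppresses local antisense accumulation in poly(A)-selected RNA. That statement needs no further libraries.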